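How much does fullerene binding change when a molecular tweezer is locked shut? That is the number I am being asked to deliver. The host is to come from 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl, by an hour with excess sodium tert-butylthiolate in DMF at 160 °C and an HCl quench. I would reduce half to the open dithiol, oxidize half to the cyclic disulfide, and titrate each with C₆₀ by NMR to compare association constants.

The comparison requires a host with two sulfurs, and this route mostly delivers one with a single sulfur, 2,8-bis(corannulyl)dibenzothiophene. It has no dithiol–disulfide switch. I could end up titrating the same compound twice and concluding that locking makes no difference. A quick proton spectrum wouldn't alert me, since I'd see the expected symmetry, no SMe and no SH, and take it for the locked form.

So accurate mass comes before any titration. I'll quench a small trial reaction and run high-resolution MALDI. Taking the precursor as M, my open host is M − 28.031 and my locked host is M − 30.047, while M − 62.019 is the dibenzothiophene. I'll compare that with the NMR spectrum of the purified material to make sure I'm not chasing a fragment.

To keep both sulfurs, I'll first try cutting the temperature or the heating time, and check the mass again because that fix is only a guess. I'll book the titration time after I have a host with both sulfurs confirmed.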